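How much does a tiny mutation remove? Swapping tyrosine for phenylalanine in a bacterial kinase's tail is supposed to imitate the unphosphorylated state. It can imitate the opposite state, probably because the discarded hydroxyl group also holds neighbouring subunits together.

Likewise, deleting the last residue of a docking site for the adaptor protein 14-3-3 seems to destroy binding in cells. Affinity actually falls only moderately, but the phosphorylation needed for docking suffers as well. Each edit touches a part with two uses, and its outcome is easily charged to just one.

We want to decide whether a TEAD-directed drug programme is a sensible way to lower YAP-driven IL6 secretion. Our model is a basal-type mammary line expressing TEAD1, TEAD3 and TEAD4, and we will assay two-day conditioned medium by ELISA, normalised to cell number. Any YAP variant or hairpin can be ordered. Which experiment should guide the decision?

The convenient choice, the TEAD-binding mutant YAP S94A, would ask one damaged surface to speak for one partner. Like the tyrosine and the terminal residue, serine 94 has a second use, since mutating it also weakens association with serum response factor. Lost IL6 would make TEAD look like an excellent target. As with the bacterial kinase, even the direction would be wrong: S94A abolishes IL6 induction, while depleting TEAD raises it.

Test the target by removing it, with YAP left wild type. Combine vector or YAP with control shRNA or shRNA against all three TEADs, and confirm that CYR61 and ANKRD1 fall. Divide the YAP-minus-vector difference under knockdown by that under control shRNA. A ratio near zero in healthy cells supports the programme's premise. A ratio of one or more, which is expected here, argues against it.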